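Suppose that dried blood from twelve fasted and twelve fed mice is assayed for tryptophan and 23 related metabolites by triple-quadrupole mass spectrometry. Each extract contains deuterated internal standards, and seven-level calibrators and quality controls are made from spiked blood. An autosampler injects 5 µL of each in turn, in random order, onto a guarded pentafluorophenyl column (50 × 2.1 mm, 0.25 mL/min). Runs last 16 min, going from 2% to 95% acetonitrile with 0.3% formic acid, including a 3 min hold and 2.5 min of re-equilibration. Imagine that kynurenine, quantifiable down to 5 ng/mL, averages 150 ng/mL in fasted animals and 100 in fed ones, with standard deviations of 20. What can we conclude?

The difference between the means is 50 ng/mL. With twelve mice per group and standard deviations of 20, its standard error is about 8.2 ng/mL, giving t ≈ 6.1 on 22 degrees of freedom. Both means are at least twenty times the quantification limit.

Could kynurenine left over from one injection inflate the next? Carryover matters most when a very concentrated sample precedes a very dilute one, and these groups differ only 1.5-fold. Kynurenine is polar and should clear readily during a gradient to 95% acetonitrile. Even a generous 1% carryover from a typical sample would add only 1 to 1.5 ng/mL, and random order spreads that across both groups. It cannot explain a gap of 50.

The p value is below 0.0001, which comfortably survives correction for 24 analytes. We can conclude that blood kynurenine is about 50% higher in the fasted mice, a difference of 50 ng/mL with a 95% confidence interval of roughly 33 to 67 ng/mL.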